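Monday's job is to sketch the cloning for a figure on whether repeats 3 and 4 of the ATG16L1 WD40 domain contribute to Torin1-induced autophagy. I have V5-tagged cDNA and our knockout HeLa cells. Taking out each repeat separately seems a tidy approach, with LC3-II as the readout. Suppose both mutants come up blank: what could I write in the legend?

Very little, without another construct. In reconstituted HeLa knockouts, losing one repeat essentially abolishes canonical lipidation, while losing all seven permits it, though induction lags and basal protein turnover falls. Labs get differing results, so I need to check this in our cells.

I'll run both mutants beside full-length, domain-deleted, parental and knockout lines, sampling 0 to 24 hours of Torin1 and measuring unstimulated turnover. I expect the domain deletion to lipidate late. If it does, my legend will call the blank mutants inactive without calling either repeat essential.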